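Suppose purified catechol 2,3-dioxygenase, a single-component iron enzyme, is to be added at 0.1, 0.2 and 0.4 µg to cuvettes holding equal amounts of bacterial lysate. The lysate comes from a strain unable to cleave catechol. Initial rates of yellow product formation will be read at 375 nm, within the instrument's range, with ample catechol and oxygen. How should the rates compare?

Background cleavage is the obvious concern, but this strain has none. A subtler one is that enzyme increases while lysate does not. If an enzyme borrows essential partners from a lysate, its molecules must compete for them. With isoprene monooxygenase, extra oxygenase can even lower the total rate and make an active preparation seem dead, probably by tying up coupling protein.

That effect requires a borrowed partner, however, and a single-component dioxygenase has none. It binds catechol and oxygen and completes the reaction itself, so each added molecule works as well as the last.

Expect rates in the ratio 1:2:4. Run the three doses as planned, subtract the blank, and obtain the specific activity from the slope of rate against enzyme mass.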